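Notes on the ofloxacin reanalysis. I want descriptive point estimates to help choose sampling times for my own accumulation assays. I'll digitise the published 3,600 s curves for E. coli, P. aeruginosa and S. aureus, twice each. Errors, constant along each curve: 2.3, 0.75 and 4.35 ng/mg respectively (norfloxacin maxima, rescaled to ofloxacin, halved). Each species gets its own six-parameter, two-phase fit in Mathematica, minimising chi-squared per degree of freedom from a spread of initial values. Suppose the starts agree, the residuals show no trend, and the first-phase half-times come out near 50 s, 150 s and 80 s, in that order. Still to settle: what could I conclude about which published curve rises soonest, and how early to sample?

We can start with the borrowed, halved errors. Each is constant along its curve, and each species is fitted separately, so halving multiplies chi-squared by four without moving its minimum. That affects uncertainty and goodness-of-fit claims, but leaves our point estimates unchanged. Agreement among starts and trendless residuals support the fits as descriptions.

Now we follow an E. coli cell after dosing. It is halfway through its first rise at 50 s and nearly 90% through by 150 s. It keeps taking up drug while awaiting separation, and can lose drug during a warm wash. A minute's delay would matter in our own assay, although it cannot change the description of the published curves.

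We can conclude that, relative to each first-phase amplitude, the E. coli curve rises soonest, followed by S. aureus and then P. aeruginosa, without claiming a general species difference. We should sample at about 0, 15, 30, 60, 90, 150, 300 and 600 s, then more sparsely to 3,600 s for the second phase, stopping uptake rapidly and recording the actual separation times.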